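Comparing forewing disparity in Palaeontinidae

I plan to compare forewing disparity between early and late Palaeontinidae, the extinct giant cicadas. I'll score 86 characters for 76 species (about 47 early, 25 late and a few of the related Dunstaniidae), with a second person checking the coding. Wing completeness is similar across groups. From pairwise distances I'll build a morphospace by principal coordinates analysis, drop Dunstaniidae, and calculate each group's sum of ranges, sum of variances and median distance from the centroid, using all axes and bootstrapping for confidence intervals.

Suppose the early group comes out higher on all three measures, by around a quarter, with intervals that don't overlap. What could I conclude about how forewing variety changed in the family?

My first thought is that 47 species have more chances to include extreme wings than 25 do, so I need to compare that advantage with a difference of a quarter. For roughly normal scores on an axis, the expected range is about 4.45 standard deviations with 47 species and 3.93 with 25. Sampling alone could therefore raise the early sum of ranges by roughly 13%, about half the observed gap, and bootstrapping each group at its own size wouldn't remove that.

The other two measures level off much sooner. Sample variance with the usual n − 1 denominator has no such bias, and even dividing by n would favour the early group by only about 2%. Estimating each centroid from its own members shrinks distances by roughly 1% in the early group and 2% in the late group. Neither effect approaches 25%. The ranges also fit a real difference, since a quarter more variance means about 12% more spread, which combines with the sampling advantage to give roughly a quarter more range.

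I also wonder about missing characters, which can distort distances or pull incomplete wings towards the centre. To create this gap, though, they would have to affect one group substantially more, and completeness is similar. Using all axes also avoids discarding variation peculiar to either group.

I would conclude that forewing disparity fell from early to late Palaeontinidae, with the late species occupying a smaller, more tightly clustered region of morphospace. An early value a quarter higher corresponds to a decline of about a fifth. I'd rest that figure on variance and centroid distance, and rarefy the early group to 25 species before quoting the change in ranges, expecting a smaller gap in the same direction. The result establishes narrowing in the scored characters, though it doesn't identify the cause.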